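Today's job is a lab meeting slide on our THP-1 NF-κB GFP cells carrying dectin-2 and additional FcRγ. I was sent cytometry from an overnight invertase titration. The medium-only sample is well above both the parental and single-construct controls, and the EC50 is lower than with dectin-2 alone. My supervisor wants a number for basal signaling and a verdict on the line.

Dectin-2 binds mammalian high-mannose glycans, so with spare FcRγ these cells are probably responding to themselves or each other. Before quoting anything as basal, I'll split them into 25 mM mannose, 25 mM galactose and unsupplemented flasks for two days, followed by 16 hours of mock stimulation. Selective loss of GFP in mannose would justify writing "likely self-recognition," although serum glycans could contribute. My verdict will rest on channel capacity, the dose–GFP mutual information maximized over dose probabilities. Added noise can cost information even as brightness climbs and EC50 drops.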